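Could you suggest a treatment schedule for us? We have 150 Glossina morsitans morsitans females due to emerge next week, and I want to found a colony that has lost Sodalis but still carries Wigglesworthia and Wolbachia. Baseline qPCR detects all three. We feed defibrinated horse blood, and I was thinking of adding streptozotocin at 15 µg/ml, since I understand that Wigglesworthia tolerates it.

Cut the dose to 0.5 µg/ml and give it at every meal, about every 48 hours, from emergence through reproduction. Females then stay fecund while producing Sodalis-free young.

Although Wigglesworthia tolerates 2.5–20 µg/ml, the ovaries waste away and deposition ends after one cycle. Your proposed dose would give at most one larva per mother, ever.

Track larvae per surviving female against an untreated cage for two cycles or more, because symbiont assays cannot reveal this damage. Save every pupa, and breed from cohorts that test clear by qPCR and culture.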